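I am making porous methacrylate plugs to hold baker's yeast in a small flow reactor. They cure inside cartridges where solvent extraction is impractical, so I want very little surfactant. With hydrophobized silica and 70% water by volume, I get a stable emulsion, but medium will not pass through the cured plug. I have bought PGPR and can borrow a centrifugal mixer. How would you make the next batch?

Your pores are probably sealed, and whether a little PGPR opens them can depend on when it goes in. Blending it with the silica may cost you the emulsion, probably by changing how the particles wet. Saving it until all the water is in may give you another blocked plug, because the droplets already have shells.

Disperse the silica and initiator in monomer, using the borrowed mixer for that job only. Separately, thin the PGPR with its own weight of reserved monomer. Try 2.5% PGPR by monomer weight as a first dose. Shake in one third of the water by hand, then another, using 25-second bursts, since spinning may not emulsify a particle system. Now add the thinned PGPR and shake in the last third, which should give it fresh interface to occupy. Then cure.

Support for this order is qualitative, comes from a hydroxyapatite formulation, and is inconsistent elsewhere. Make companion plugs with the same dose added first and last, and compare flow and electron micrographs. Choose the most open plug that your yeast tolerate unextracted.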